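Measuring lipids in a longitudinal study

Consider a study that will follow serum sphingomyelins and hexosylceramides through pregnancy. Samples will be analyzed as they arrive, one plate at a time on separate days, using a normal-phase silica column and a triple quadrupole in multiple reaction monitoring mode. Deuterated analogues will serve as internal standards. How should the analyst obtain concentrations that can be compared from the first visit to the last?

Every plate needs at least one calibration curve of its own. Although normal-phase assays generally have stable slopes, work spanning many plates and days can show drift, with sphingolipids affected most often. Dividing by a deuterated analogue does not always remove it. When samples share the drift, the error follows a simple relation:

reported concentration ≈ true concentration × (current slope/slope used)

A slope that falls 15% between visits can therefore mimic a 15% biological decline. Fitting one line to all the calibrators changes the overall level but preserves the false trend.

Space the curves regularly among the samples, and distribute six aliquots of one quality control serum through each 96-well plate. Chart the slopes and control area ratios for each lipid, and compare control precision under the first and nearest curves, since the benefit need not be equal for all lipids.

Where both charts stay within replicate scatter, one calibration serves those plates on that instrument. Where only the slopes change, investigate the calibrators before applying them. Where the charts rise and fall together, quantify each sample from the curve closest in injection order.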